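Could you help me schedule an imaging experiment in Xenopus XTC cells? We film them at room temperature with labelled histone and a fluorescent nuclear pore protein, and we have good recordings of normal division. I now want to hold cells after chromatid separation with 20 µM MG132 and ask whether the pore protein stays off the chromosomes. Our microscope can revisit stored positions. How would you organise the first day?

Spend it finding how far ahead to dose. Adding MG132 at separation works in human RPE1 and U2OS cells, but fly S2 cells apparently need about 30–60 minutes' head start, so yours might exit before it acts. Mark many metaphases, take a baseline, dose them all and image every five minutes for at least two hours. Plot each cell's fate against onset time minus addition time. Look for lasting anaphase arrest between the normal exits and the point when separation stops. Thereafter, dose cohorts and keep cells within that window, or dose at onset if it lies near zero.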